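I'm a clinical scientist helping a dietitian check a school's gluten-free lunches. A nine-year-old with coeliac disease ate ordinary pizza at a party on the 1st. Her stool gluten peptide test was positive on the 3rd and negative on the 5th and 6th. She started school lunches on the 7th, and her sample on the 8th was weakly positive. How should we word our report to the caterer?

Write "source indeterminate, possible carryover from pizza". Grams of gluten can show up again a week or more later, after several negative days, at levels mimicking fresh trace contamination. Her sample came seven days after pizza and one after lunch, so it fits both.

To assess the school, provide verified gluten-free food until about the 15th, confirm negative stools, then resume lunches and test every stool. Review the kitchen's practices meanwhile. That two-week wait is untested and timing in children is uncertain, so sample during it to look for further rebounds.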